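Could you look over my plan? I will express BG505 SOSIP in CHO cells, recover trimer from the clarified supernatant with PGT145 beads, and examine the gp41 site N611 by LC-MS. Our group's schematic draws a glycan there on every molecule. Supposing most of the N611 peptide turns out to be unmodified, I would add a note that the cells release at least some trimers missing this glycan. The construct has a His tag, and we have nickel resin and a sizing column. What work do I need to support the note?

An occupancy measurement comes at the end of a chain. The cells attach a glycan to a site on some protein chains and skip it on others, they secrete a mixture, and the beads recover part of that mixture. The mass spectrometer sees only the recovered part.

This becomes a problem when you want a percentage for all secreted trimer. BG505 SOSIP isolated with PGT145 can read more than 20% higher at a few sites, N611 among them, than the same protein isolated by tag and size exclusion, even though the antibody binds the distant apex. For such a percentage, you would run both purifications and label each value.

Your note claims only that trimers missing the glycan are among those released. Any that you find on the beads were secreted, whatever remained in the supernatant, so the ordinary workflow is enough.

1. Harvest a healthy culture and clarify the medium well, so that material from broken cells contributes little.
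2. Capture with PGT145, wash and elute. Confirm on a native gel that the eluate is trimer.
3. Digest with a protease that gives a usable N611 peptide, and then inactivate the protease.
4. Remove the glycans with PNGase F in oxygen-18 water. Formerly occupied sites gain about 3 Da, while vacant sites remain unmodified asparagine.
5. Use fragment spectra to assign the vacancy to N611, since N618 may lie on the same peptide. Run a blank first to exclude carryover.
6. If you quote a percentage, identify it as the value for PGT145-purified trimer.

Leave the nickel resin on the shelf. If the vacant form is clearly present, add the note just as you have worded it.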